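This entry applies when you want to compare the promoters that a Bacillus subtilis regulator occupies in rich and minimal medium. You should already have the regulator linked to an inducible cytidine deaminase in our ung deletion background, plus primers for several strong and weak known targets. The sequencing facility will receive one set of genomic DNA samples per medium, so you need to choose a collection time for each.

1. Induce triplicate cultures at an OD600 around 1.0, and transfer one volume into four of fresh inducing medium every 12 hours. This permits the replication that fixes edits while limiting competition.
2. Bank cells at every transfer for three days. Never keep just the endpoint, because editing can rise for about a day and then drop across promoters, even on this mild regime. Edits pass to daughter cells, but less edited lineages probably overtake them.
3. Read the known targets by Sanger sequencing and graph each one's most edited base against time. This step matters most, because an early rise cannot tell you when the curve will turn.
4. Select the peak separately for each medium, since growth conditions may shift it. Our fallback of 24 hours is only a starting guess for Bacillus.
5. Submit those triplicates for about 100-fold coverage. Keep shared variants and subtract parent, empty-vector and deaminase-only calls to remove background.
6. Verify differences between media with an independent binding assay, because editing percentages do not report binding strength.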